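Does a brighter viability assay always mean more cells? Hormone-deprived prostate cancer monolayers given anti-androgens can produce more fluorescence from resazurin without multiplying, apparently because each cell converts more dye. The general point is that treatment can alter signal production separately from the quantity of interest.

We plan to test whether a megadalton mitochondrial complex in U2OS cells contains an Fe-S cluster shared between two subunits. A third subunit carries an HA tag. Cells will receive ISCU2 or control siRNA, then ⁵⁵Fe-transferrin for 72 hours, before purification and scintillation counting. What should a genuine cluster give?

This perturbation also touches the route by which the signal arrives, so the reading need not follow the target.

- The anti-androgen becomes ISCU2 silencing.
- Cell number becomes cluster content.
- Faster dye conversion becomes greater iron import.

Surplus mitochondrial iron probably aggregates and comes down with the resin. If the true signal is three times background, tripling the background would hide complete cluster loss.

A genuine cluster may therefore give unchanged or higher counts after ISCU2 depletion. Results elsewhere are inconsistent, so check lysate iron and control-resin counts in a knockdown pilot. Test specificity by silencing the two ligating subunits, which can remove the signal without changing cellular iron. Confirm comparable lysate ⁵⁵Fe per milligram, blot for bait and partners, and look for a fall toward an unrelated HA-tagged mitochondrial protein.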